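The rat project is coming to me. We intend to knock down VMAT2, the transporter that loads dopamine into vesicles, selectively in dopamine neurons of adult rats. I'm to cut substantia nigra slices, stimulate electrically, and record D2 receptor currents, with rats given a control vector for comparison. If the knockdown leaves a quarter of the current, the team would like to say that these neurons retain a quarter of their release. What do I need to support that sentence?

The sentence depends on both the size and the source of a small remainder. I know of a preparation where that takes care. In nigral slices from mice lacking Munc13 release proteins in dopamine neurons, the α2 adrenergic agonist UK14,304 reversibly eliminates about half the evoked D2 current, compared with a sixth in controls. The probable reason is that the electrode also excites norepinephrine axons, which the drug quiets.

Our knockdown would spare those axons. If they contribute here, I would be counting their output as dopamine neuron release. I can't carry the mouse fractions over to rats with a different manipulation, so I'll measure our own, allowing about sixteen more minutes for each of several cells in both groups.

First, I'll block AMPA, NMDA, GABA-A and GABA-B receptors and clamp a dopamine neuron at −55 mV. Every minute I'll give a five-pulse train at 40 Hz and 250 µA, and I'll average three peaks once they settle. Next comes 1 µM UK14,304 for eight minutes and an average of three steady peaks. Last, I'll change to the α2 antagonist idazoxan at 1 µM for eight minutes and average three again.

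If the agonist does nothing, the usual ratio stays. If the current sinks and never returns, the cell could be failing, and I'll run a vehicle control. If it sinks and returns, I'll describe the difference as α2-sensitive. To call it norepinephrine, I'd have to show that removing those axons abolishes the effect, or at least that the drug spares currents evoked selectively from dopamine neurons.

With a reversible drop, the first summary I'll try is 100 × mean knockdown amplitude / mean control amplitude, both in UK14,304, shown alongside the usual ratio. I'll average within rats and bootstrap rats for confidence intervals. I'm ordering both drugs now, and the team will get baseline and drug-resistant amplitudes before we write that sentence.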